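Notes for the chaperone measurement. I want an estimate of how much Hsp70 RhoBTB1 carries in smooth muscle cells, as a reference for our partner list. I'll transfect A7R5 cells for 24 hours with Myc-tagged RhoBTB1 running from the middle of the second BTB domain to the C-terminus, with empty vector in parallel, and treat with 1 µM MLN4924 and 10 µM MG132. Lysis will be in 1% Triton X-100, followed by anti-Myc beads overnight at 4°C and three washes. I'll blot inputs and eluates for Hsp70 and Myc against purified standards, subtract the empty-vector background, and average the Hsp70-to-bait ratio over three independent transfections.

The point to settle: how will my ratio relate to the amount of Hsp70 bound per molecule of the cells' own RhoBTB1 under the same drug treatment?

The obvious reading is that the background-corrected ratio approximates the Hsp70 load on native RhoBTB1, since the cells and drugs are the same and purified standards put both proteins on a molar scale.

That requires the bait to fold like the native protein. A truncation at a domain boundary might do so, but mine starts in the middle of the second BTB domain. Half a domain is unlikely to fold properly and will expose hydrophobic segments that are normally buried, which is exactly what Hsp70 binds. Overexpression adds to the problem, and MG132 preserves misfolded molecules that would otherwise be degraded. Native RhoBTB1 sees the same drugs, but does not have the broken domain. Empty-vector subtraction removes binding to the beads and antibody, while leaving all the Hsp70 attracted by the fragment. Three transfections will simply reproduce that bias.

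Some Hsp70 will dissociate during the overnight incubation and washes, and the fragment lacks any binding sites in the N-terminal part. I cannot assume that these losses cancel the excess, or treat the ratio as a strict upper limit.

My ratio will most likely overstate native Hsp70 binding, by an unknown factor, and cannot serve as the reference. For that I should immunoprecipitate endogenous RhoBTB1, or use full-length tagged protein near endogenous levels, with a short capture under ATP-depleted conditions.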